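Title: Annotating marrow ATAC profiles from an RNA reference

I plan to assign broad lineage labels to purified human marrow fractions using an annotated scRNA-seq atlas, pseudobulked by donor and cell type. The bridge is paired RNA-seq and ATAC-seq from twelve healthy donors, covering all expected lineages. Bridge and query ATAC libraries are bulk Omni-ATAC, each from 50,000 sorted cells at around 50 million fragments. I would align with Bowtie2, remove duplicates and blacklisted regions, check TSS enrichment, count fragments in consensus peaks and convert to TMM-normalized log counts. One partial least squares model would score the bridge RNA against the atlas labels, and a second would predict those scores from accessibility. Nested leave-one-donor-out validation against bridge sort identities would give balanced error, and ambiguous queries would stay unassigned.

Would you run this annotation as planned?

We have two handoffs to examine, first from atlas RNA to bridge RNA, and then from bridge scores to accessibility. The question is whether either could fail without the validation noticing.

At the first handoff, pseudobulked single-cell RNA differs from bulk RNA in capture and gene length bias, and fragile granulocytes can be poorly represented. That could distort the scores. However, broad marrow lineages differ across large, coordinated gene programmes, and we judge the final calls against sort identities. Because those identities are independent of the RNA scores, a wrong label passed faithfully through both models still counts as an error.

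At the second handoff, we might worry that open chromatin does not map neatly onto expression. But we learn that relationship from paired samples, so we never assume that an open promoter means an active gene. Sparsity is also unlikely to matter, since 50,000 cells and around 50 million fragments should give well-populated peak counts suited to TMM and log transformation. Bridge and query libraries share the same protocol, input and depth, so held-out bridge samples are a fair stand-in for queries.

What about having far more peaks than samples? Partial least squares compresses correlated features into a few components, and lineage should dominate those. Nesting keeps tuning away from the test donor, while holding out whole donors prevents individual genotype from flattering the result. Balanced error stops the common lineages from hiding failures in rarer ones.

Finally, a mixed or unfamiliar sample could be forced into the nearest class. Here the fractions are purified, the bridge covers all expected lineages, and ambiguous queries remain unassigned. Closely related progenitor states might blur together, but we are asking only for broad labels.

I would run the annotation as planned. I am fairly confident that the risk of systematic mislabelling is low, because the training material matches the queries and the validation tests the whole chain against independent identities.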